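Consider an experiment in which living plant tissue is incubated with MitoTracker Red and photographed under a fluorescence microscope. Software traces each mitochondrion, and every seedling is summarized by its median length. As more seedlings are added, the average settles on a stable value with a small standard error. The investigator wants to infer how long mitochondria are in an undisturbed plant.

Let L be the typical native length. Handling multiplies it by a factor h, and staining by a factor d. A seedling's measurement is then

y = L × h × d + e,

where e is random variation. Averaging shrinks e but leaves L × h × d. No amount of replication separates L from d, and in Arabidopsis this dye can make mitochondria appear elongated.

Removing d requires another label. Therefore, estimate native length in promptly mounted, unstained plants expressing a mitochondrial fluorescent protein. The reporter may contribute its own factor r, which is why key findings need a differently targeted marker.

To isolate d, divide reporter seedlings between staining and an otherwise identical mock treatment, matching cell layer and light history. Measure both through the reporter channel with the same segmentation. The group means of seedling medians approach

S = L × r × h × d and M = L × r × h.

Thus percentage bias is 100 × (S/M − 1). Resample seedlings to obtain its interval.

Comparing two channels within stained cells can expose oversized dye outlines, but real elongation affects both and cancels. Evidence is too sparse to supply a universal d, so estimate it for each protocol.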